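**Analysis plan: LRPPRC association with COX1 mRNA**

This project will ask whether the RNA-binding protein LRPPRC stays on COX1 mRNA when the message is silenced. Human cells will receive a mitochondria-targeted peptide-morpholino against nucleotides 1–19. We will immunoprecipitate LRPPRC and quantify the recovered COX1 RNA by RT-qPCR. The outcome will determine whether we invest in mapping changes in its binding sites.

The natural first analysis would compare recovered RNA between treatments and call any decrease dissociation. However, this conjugate rapidly lowers COX1 mRNA itself in one human line. If ours behaves similarly, recovery could fall with no change in binding per transcript. We will therefore pair every pulldown with its own input.

**Treatment.** We will compare the blocker, an internal-site conjugate (181–199) and peptide alone. Titration will start from 2 µM, with 2 µM Endo-Porter in each arm. Harvests will be at three and 24 hours.

**Silencing.** Parallel dishes will undergo [35S]methionine labeling in emetine. Continued COX1 synthesis will trigger retitration or redesign within nucleotides 1–42.

**Abundance.** DNase-treated inputs will be assayed with primers outside the morpholino sites, against nuclear and untargeted mitochondrial references. A general mitochondrial RNA decline will prompt toxicity and mitochondrial DNA checks.

**Association.** We will divide the fold change in recovered COX1 RNA by its fold change in input, both relative to peptide alone, giving priority to the early harvest.

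**Drug comparison.** Because laboratories report divergent effects of ribosome inhibitors, we will pilot thiamphenicol with and without the blocker. We will not dismiss depletion as an artifact merely because the drug fails to reproduce it.

**Is the correction certain to work?** No. It is a sensible first attempt to account for depletion, but ratios become noisy when little RNA remains, and surviving molecules may be unrepresentative. Nor will this design reveal why RNA disappears. Impaired translation and a direct consequence of 5′ binding both remain possible, since the internal control differs in position as well as activity.

**Decision.** Selective depletion will be reported without a mechanism. We will proceed to mapping if silencing is confirmed and input-adjusted recovery falls reproducibly against both controls. If recovery merely tracks input, we will make no dissociation claim and defer mapping.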